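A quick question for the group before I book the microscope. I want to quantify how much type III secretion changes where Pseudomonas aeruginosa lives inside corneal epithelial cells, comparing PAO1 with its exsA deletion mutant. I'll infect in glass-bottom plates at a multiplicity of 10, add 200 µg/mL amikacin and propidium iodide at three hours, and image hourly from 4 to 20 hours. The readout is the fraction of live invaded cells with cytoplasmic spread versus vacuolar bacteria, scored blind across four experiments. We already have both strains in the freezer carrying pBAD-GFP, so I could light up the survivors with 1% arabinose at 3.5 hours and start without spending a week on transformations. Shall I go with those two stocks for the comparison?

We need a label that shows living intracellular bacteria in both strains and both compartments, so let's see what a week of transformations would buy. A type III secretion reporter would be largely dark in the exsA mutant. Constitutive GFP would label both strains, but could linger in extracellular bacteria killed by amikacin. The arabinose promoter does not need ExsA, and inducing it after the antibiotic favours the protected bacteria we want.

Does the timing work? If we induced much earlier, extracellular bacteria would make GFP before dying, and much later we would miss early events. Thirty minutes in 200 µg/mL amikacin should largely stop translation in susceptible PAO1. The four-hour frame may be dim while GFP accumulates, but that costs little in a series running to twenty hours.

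We also need the label to leave the bacteria's behaviour alone. Treating both strains identically cancels a side effect only if both can suffer it. Here PAO1 alone has secretion to lose, while the mutant should stay in vacuoles regardless, so any interference with secretion would shrink the very difference we want to measure.

Nothing in the design tells us that such interference occurs. It has been observed experimentally in this system, where arabinose induction of pBAD-GFP can reduce effector secretion and cytoplasmic spread. The mechanism is unresolved and the evidence is limited to this strain background and construct, but those are the ones we have. Bright bacteria and normal host killing would not clear the label.

Let's spend the week giving plasmid-free PAO1 a GFP reporter driven by a type III secretion promoter, which needs no inducer and lights up cytoplasmic bacteria. We keep the mutant's pBAD stock, with 1% arabinose at 3.5 hours. A pilot comparing cytoplasmic spread in PAO1 under each label will show how much the choice matters. The new reporter misses bacteria whose secretion stays off and so undercounts vacuolar ones, which means we should describe the wild-type fraction as applying to bacteria expressing the system.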